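Asking listeners whether a tone rises or falls is meant to measure their sensitivity to pitch movement. I've been reading that they also answer by overall height, so steep falls that start very high get called rising. Randomizing the base pitch looks like protection, but the habit persists. My general note is that an irrelevant property can keep feeding a score after the standard control has been applied.

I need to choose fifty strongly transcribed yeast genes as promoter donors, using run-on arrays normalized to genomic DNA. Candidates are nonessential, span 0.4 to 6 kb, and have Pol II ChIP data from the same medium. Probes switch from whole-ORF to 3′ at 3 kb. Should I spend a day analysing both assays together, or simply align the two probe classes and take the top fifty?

Run-on signal corresponds to the listener's answer, ORF length to pitch height, and DNA normalization to the reassuring control. The direction is something I have to know about these arrays: signal declines with length more steeply than ChIP does. Aligning the classes leaves that excess within each, so I would clone some ordinary promoters merely because their genes are short.

I'll spend the day. Hearing researchers can match their sounds, but I can't match my genes, so I must subtract the artifact. I'll z-score both log2 datasets, fit lowess length curves within each probe class, and define bias as run-on curve minus ChIP curve. My fifty will be those highest in run-on z-score minus bias.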